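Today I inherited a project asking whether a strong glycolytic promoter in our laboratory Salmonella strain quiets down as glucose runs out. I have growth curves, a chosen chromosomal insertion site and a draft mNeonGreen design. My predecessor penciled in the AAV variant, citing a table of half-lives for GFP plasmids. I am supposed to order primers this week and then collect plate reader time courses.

Those half-lives describe GFP on plasmids, while I will have mNeonGreen at single copy. With so much less protein being made, AAV-driven degradation could leave nothing above background. Also, mNeonGreen is especially tag-sensitive, so the supposedly slow ASV tag should already give about a one-hour half-life and preserve over half the brightness.

I will order primers for ASV and for an untagged control at the same site. Since labs disagree, I will verify that both outshine nonfluorescent cells and measure how quickly their signal ratio halves after translation arrest.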